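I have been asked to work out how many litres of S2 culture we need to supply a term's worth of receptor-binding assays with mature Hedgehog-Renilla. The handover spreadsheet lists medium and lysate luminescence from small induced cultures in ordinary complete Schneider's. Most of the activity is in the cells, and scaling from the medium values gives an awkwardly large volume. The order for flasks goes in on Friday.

I could be scaling up a cholesterol shortage. S2 cells make no sterols, and serum may supply too little for overexpressed Hedgehog to cleave itself, leaving precursor stuck inside. Before ordering, I'll give a small culture water-dispersible cholesterol at 1× (4 µL of 250× stock per mL) for five days before induction and throughout expression. I'll compare it with an unsupplemented culture, using HhN as a control. If cleavage on a blot and Hedgehog release both rise while HhN release does not, I'll calculate the volume from the supplemented yield.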